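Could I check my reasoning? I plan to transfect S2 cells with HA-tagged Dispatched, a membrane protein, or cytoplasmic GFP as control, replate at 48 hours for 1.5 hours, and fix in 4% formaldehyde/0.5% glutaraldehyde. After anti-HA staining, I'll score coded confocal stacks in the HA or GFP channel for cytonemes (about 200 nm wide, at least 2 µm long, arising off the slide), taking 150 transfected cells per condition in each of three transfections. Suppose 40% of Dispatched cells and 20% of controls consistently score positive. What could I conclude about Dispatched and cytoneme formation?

Let's follow what makes a cell score positive. It needs to have a cytoneme, keep it through fixation and carry enough label for us to see it. We might worry about breakage, but glutaraldehyde helps preserve these projections and both groups get the same treatment, so that is an unlikely source of a twofold difference.

The labels, however, differ. We see one group through an antibody-amplified membrane signal and the other through a soluble protein. A tube 200 nm wide has a surface-to-volume ratio of 20 per micrometre, against 0.6 for a cell 10 µm across. Relative to the cell body, that favours a surface label roughly thirtyfold, although optical sectioning reduces the advantage in the image and some Dispatched will remain in internal membranes. The tube fills only a small part of the confocal spot, so its GFP signal might be roughly 5 to 10% of that in the cytoplasm, or less where actin takes up space. Glutaraldehyde also adds green background and can dim GFP.

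Would that be enough? If 40% of cells in both groups had cytonemes, we would get this result by missing them in half the positive controls. Bright GFP cells should show their cytonemes, but transient expression varies widely, and missing a few faint threads in dimmer cells is easy. The bias could plausibly explain much or all of the gap. Coding the stacks does not help, since the channel and staining pattern reveal the condition.

We can therefore conclude that cytonemes are detected more often with HA-Dispatched, but not yet that Dispatched increases their number. We should co-express the same membrane marker, such as CD8-mCherry, in both groups and score only that channel at matched brightness, with phalloidin as a cross-check. If the gap persists, Dispatched overexpression increases cytoneme occurrence, and live imaging can then distinguish more formation from longer survival.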